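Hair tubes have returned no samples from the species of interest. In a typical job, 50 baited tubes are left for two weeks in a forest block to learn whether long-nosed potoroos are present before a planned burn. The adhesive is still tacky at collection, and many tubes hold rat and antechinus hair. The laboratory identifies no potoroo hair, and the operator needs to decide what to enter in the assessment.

Potoroos may be absent, or they may be present and seldom touch the tubes. Hair from other mammals confirms that the adhesive works but cannot separate these explanations. Any device that needs an animal to approach can be selective. Baited, downward-facing white-flash cameras, for example, can record other mammals readily while finding Julia Creek dunnarts at around a tenth of the box-trap rate. Reports differ between laboratories, so check whether your tubes have such a weakness as follows.

1. Obtain potoroo detection data for the same tube, bait and placement at occupied sites. Everything else depends on this. If there are none, alternate tubes, cameras and cage traps on occupied ground, removing other bait during live trapping.

2. Calculate p as independent detections divided by working effort. Hairs cannot be dated, so treat one tube left for two weeks as one unit, scored positive or negative.

3. Calculate P = 1 − (1 − p)^n, the chance of detecting resident potoroos at least once. Here n is 50. If p were 0.01, P would be about 40%.

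4. Find the effort for a desired probability C from ln(1 − C)/ln(1 − p). At that illustrative rate, 95% requires about 300 tube deployments.

5. Recalculate with confidence limits on the count, using Poisson limits when positives are rare, and again with doubtful hair identifications included. Repeat visitors and sparse or patchy populations make the answer optimistic, so distribute effort among locations and sessions.

6. Look for interference. Rats that strip bait or coat the adhesive reduce working effort and may change which device performs best.

7. Enter "not detected" together with P and its range. If P remains high, the blank is useful evidence of absence. If it is low, state that the survey was inconclusive, make no claim about rarity, and recommend the better method before the burn.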